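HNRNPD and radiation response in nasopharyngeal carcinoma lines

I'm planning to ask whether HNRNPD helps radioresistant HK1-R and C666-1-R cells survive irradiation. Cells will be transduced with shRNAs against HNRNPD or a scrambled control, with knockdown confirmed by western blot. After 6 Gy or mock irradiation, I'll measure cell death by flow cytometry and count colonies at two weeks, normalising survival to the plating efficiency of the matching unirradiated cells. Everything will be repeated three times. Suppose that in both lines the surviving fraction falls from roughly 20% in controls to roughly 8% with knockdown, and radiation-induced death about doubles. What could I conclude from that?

Going from 20% to 8% is a 2.5-fold drop in clonogenic survival, and the doubling of radiation-induced death points the same way. That second readout matters to me, because it suggests that cells are really being lost, beyond simply forming colonies too slowly to count.

My first question is whether knockdown just makes the cells sick, since HNRNPD regulates many transcripts involved in growth. Normalising to each group's own unirradiated plating efficiency removes the baseline loss of colony formation. For slow growth to explain the remainder, about 60% of the expected colonies would have to slip below the counting threshold specifically after irradiation, and that still wouldn't explain the extra death. Unless the knockdown plates are covered in small, healthy colonies, I'd set this aside.

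I also wonder about off-target silencing, which neither a scrambled control nor the western blot excludes. Using two lines helps little, because a hairpin can hit the same unintended transcript in both. However, the plan uses more than one shRNA. If distinct sequences each deplete HNRNPD and each give this result, they would have to cause similar radiosensitisation through separate accidents, which is much less likely than an effect of their shared target. I'd therefore keep the hairpins separate and report each one. This would become a serious concern only if they disagreed despite similar knockdown, and rescue with an shRNA-resistant construct would be the strongest confirmation.

With the hairpins agreeing, I'd conclude that HNRNPD helps both radioresistant lines survive irradiation, and that depleting it radiosensitises them, cutting survival at 6 Gy by about 60%. The experiment wouldn't identify the mechanism or show that HNRNPD caused the acquired resistance, which would need comparison with the parental lines. The 2.5-fold figure applies to survival at this dose, while a dose-enhancement ratio would need full survival curves.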